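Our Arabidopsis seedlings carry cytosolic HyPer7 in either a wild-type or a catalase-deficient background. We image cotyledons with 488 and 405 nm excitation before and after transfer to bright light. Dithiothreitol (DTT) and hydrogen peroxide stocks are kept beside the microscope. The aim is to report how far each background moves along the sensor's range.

Do not assume that DTT defines each group's zero. It can oxidise HyPer7 in redox-altered plants, making them appear falsely reduced. This is known from Nicotiana benthamiana and needs checking in Arabidopsis.

1. Measure R = F488/F405 three minutes after 10 mM DTT or mock in every background and light condition, because resting ratios give no warning. Discard DTT wherever R does not fall.
2. Test cytosolic ascorbate peroxidase (APX) against controls lacking it, to obtain an independent floor. Whichever treatment reproducibly lowers R most supplies Rmin. Use APX alone, because adding DTT can raise R.
3. Measure Rmax in APX-free controls with 10 mM peroxide at three minutes, before oxidation fades. Verify saturation over 0.1–10 mM.
4. Calculate the index 100 × (R − Rmin)/(Rmax − Rmin). If any floor is missing, apply identically imaged wild-type endpoints to everything and say so. This requires similar maxima; otherwise, report ratios relative to wild-type mock.
5. Confirm that resting means fall within the endpoints and differences appear in raw ratios, to expose faulty references.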